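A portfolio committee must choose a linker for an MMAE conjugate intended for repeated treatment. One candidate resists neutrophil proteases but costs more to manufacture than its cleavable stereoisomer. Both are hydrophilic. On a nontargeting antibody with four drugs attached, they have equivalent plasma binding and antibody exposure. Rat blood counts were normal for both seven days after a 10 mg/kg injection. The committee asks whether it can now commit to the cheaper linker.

**1. Do the counts justify choosing on price?**

They do not. First-week toxicity appears to follow hydrophobicity, which these linkers share. Protease susceptibility seems to cause delayed, cumulative damage, so the cheaper linker could pass this screen and still injure marrow during repeated treatment.

**2. What should the committee commission?**

It should request vehicle and both conjugates in five or six rats each, dosed intravenously at 10 mg/kg on days 1, 8, 15 and 22. Neutrophils and reticulocytes are counted before dosing on days 8 and 22, and on day 29, when sternum and femur are graded for myeloid and erythroid cellularity. The late comparison is primary. Interim necropsies can be cut to save money, but all four doses must stay.

**3. How should the outcome guide the choice?**

Late suppression confined to the cleavable linker, confirmed histologically, favors paying for resistance. Continued similarity makes the cheaper option more defensible at that exposure. Evidence for this design is sparse, and the final targeted conjugate still needs its own safety testing.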